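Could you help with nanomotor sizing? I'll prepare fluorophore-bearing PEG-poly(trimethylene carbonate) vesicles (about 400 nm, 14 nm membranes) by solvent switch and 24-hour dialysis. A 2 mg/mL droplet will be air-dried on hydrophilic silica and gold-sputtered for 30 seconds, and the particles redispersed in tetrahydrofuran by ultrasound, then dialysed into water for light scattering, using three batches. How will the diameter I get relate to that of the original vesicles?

Suppose all three batches gave tidy, matching size distributions that turned out to be wrong. The cause would be a step that changes every batch alike while still leaving particles to scatter light.

Drying, sputtering and sonication are candidates, since a 14 nm wall around a 400 nm vesicle can flatten or tear. Collapse might shift the apparent diameter by tens of percent, although some vesicles could recover on rehydration. That would matter if the membrane survived the next step.

The larger problem is tetrahydrofuran, a good solvent for PEG-poly(trimethylene carbonate). Your vesicles are held together by the insolubility of the carbonate block in water, and you describe no crosslinking. Such thin membranes should dissolve almost immediately, and a thin gold coat on one side cannot protect them. Dialysis into water then amounts to a second solvent switch, so the polymer can assemble into new micelles, vesicles or aggregates, mixed with gold caps and fragments. These could be fluorescent, reproducible and even near 400 nm by coincidence, with the gold contributing disproportionately to the scattering.

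Your diameter will therefore have no dependable relation to the original one, because it will describe reassembled polymer and gold debris. Measure the vesicles before drying, then release the coated particles into water with brief, gentle sonication and measure again. Use cryo-TEM to confirm that they remain hollow and carry gold caps. If tetrahydrofuran is essential, you will need to crosslink the membranes first and show that they survive it.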